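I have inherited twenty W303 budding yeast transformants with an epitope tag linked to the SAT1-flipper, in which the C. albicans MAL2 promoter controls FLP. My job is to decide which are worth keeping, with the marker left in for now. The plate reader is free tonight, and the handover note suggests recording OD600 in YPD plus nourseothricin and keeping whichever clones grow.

A quick ranking by OD could label correct clones as false positives. This cassette supports S. cerevisiae poorly in nourseothricin broth, even when the same cells grow on selective agar. Dropping the drug could let marker-free cells build up, because MAL2 leaks on glucose.

I will streak everything on YPD plates with 10 or 75 µg/mL nourseothricin, checking that the parent fails to grow. Then I will patch on the same agar and scrape cells for PCR and freezing. The broth effect has not been quantified, so no OD cutoff is trustworthy.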